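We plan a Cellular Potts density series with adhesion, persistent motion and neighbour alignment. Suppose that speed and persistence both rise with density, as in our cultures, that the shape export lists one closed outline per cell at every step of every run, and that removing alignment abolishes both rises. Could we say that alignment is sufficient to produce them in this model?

Acceleration in a crowd can be misleading when simulated bodies are able to disintegrate. Propelled Potts cells can break into pieces and cross their neighbours, probably creating a speed-up that enforcing connectivity can reverse.

For that to happen, though, cells must actually break. A fragmented cell would have several outlines, and yours would have one throughout, even at the highest density. A rerun with a connectivity constraint would have no fragments to eliminate.

So yes, take the result at face value. Show speed and persistence with and without alignment beside the culture data, and report that adding alignment is sufficient to reproduce both trends in your model.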